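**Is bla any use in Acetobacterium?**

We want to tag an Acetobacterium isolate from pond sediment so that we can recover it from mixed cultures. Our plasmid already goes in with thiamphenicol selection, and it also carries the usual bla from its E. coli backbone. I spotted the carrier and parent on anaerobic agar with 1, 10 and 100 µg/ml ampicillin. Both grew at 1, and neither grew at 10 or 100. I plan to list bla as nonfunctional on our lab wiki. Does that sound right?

What stands out is that every plate contained ampicillin, although the enzyme also hydrolyses carbenicillin. A β-lactamase can look useless on ampicillin agar and still give selection with carbenicillin or in broth. Your tenfold steps are a further problem, since a workable range can be less than twofold wide.

I would proceed as follows.

1. Put bla behind a promoter known to be strong in your host, and maintain the plasmid with thiamphenicol while preparing inocula. The backbone's promoter may be weak there.
2. Test carbenicillin alongside ampicillin. This is the main change, because no number of ampicillin plates will tell you how the other drug behaves.
3. Give each drug its own series of 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Put the carrier and parent on separate halves of each plate, and include a drug-free plate.
4. Note the lowest concentration that completely stops the parent and the highest at which the carrier grows. Those are the edges of your selection window. If both grow at 1 and fail at 5, for example, go back and try 2, 3 and 4.
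5. Run both series in broth too. You may end up isolating colonies with one drug and maintaining cultures with the other.
6. Plate a fresh transformation within the window, beside cells given no DNA, and confirm that the colonies contain the plasmid. Heavy spots can survive doses that single cells cannot.
7. Enter one verdict per drug and medium on the wiki. Today's entry should say "no selection on ampicillin agar at 1, 10 or 100 µg/ml; carbenicillin and broth not yet tried."

Carbenicillin is the more stable compound, but that does not guarantee success, and I cannot give you a working dose for an uncharacterised isolate. If every combination fails, try another β-lactamase before abandoning these drugs, since genes against the same antibiotic can perform very differently in one host.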